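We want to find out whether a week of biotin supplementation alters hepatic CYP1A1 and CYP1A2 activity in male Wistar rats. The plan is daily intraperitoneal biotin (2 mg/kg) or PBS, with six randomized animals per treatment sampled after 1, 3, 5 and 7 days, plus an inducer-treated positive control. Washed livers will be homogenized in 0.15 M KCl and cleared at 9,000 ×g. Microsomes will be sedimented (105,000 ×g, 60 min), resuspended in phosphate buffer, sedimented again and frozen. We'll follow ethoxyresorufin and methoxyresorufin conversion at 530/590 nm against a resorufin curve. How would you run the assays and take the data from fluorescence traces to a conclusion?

The second sedimentation is useful here, because it settles whether leftover biotin could interfere with the reactions. Free biotin is small and water-soluble, so it leaves with the supernatants. Two spins and dilution into the assay should reduce it roughly a thousandfold or more, and it neither absorbs nor fluoresces at your wavelengths. Carryover won't distort the comparison.

Run duplicate reactions at 37 °C in buffer near pH 7.6, starting with about 0.1 mg/ml microsomal protein and 2 μM ethoxyresorufin or 5 μM methoxyresorufin. Prewarm, start with 0.5 mM NADPH and read for 5–10 minutes, including blanks without NADPH. Confirm that rates are proportional to protein, dilute the induced microsomes as needed, and balance treatments and days across runs.

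Fit each initial linear slope, subtract the blank, and convert using resorufin standards in the same mixture. Divide by protein to get pmol/min/mg, then average duplicates to give one value per rat. Ethoxyresorufin preferentially reports CYP1A1 and methoxyresorufin CYP1A2, although other P450s supply much of the former activity in uninduced liver.

Analyse each log-transformed activity by two-way ANOVA with treatment, day and their interaction. Report daily biotin/PBS ratios with multiplicity-adjusted confidence intervals. Provided the positive control shows clear induction, a treatment effect or interaction indicates that biotin altered activity, while narrow intervals around one argue against a meaningful change at this dose.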